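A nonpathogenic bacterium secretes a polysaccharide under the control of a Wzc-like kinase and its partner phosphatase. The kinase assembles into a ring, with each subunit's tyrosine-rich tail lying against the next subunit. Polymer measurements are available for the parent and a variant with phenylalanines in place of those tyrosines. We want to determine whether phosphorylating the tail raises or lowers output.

The tail touches its neighbor, so its hydroxyls may serve as both contacts and phosphorylation sites.

In a simplified model, let p be the phosphorylated fraction, and let h equal one with the hydroxyl present and zero without it. Intact contacts scale as C = h(1 − p). Write output as Y = a + bC, where positive b means that phosphorylation inhibits production.

Full phosphorylation gives C = 0. Phenylalanine also gives C = 0, despite having p = 0. Treating that variant as the unphosphorylated state therefore reverses the inferred effect.

We must instead vary p while keeping h = 1. A Walker A lysine-to-alanine mutation gives p = 0 and Y = a + b. Deleting the phosphatase raises p, moving Y toward a. Combining them should restore a + b. Thus, output above the parent's with inactive kinase, and below it without phosphatase, indicates inhibition. The opposite ordering indicates stimulation.

Check kinase abundance and phosphotyrosine by blot. The model omits cycling and other substrates, and its contact mechanism has only indirect support, so compare oligomer sizes if the tail variant and inactive kinase disagree.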